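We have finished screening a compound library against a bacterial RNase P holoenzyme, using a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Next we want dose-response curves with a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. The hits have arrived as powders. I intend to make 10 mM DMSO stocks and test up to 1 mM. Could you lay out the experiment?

Test DMSO in the new assay before dissolving those powders, and be ready to use PEG 200 instead. Your design puts 10% DMSO in the wells, which will probably slow cleavage substantially and may leave nothing usable to measure.

Solvent tolerance depends on enzyme, substrate and buffer together. RNase P can withstand 30% DMSO with a minihelix in high magnesium and salt, yet only about 2% under conditions like your follow-up. These limits rest on few bacterial assays, so establish your own.

1. Run the mimic in its exact buffer at 0, 0.5, 1, 2, 5 and 10% DMSO. Divide each initial rate by the solvent-free rate, and accept levels where the ratio stays near one.
2. Calculate the percentage you need as 100 × highest dose / stock concentration. Yours is 100 × 1 mM / 10 mM, or 10%. If that causes no loss, keep DMSO.
3. Otherwise, concentrate the stocks or change solvent. Reaching 1 mM at 2% DMSO requires 50 mM stocks. Alternatively, dissolve fresh powder in PEG 200, which can support this assay at 10% final. Confirm solubility and repeat the titration with PEG.
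4. Choose time points within the linear phase in the final solvent, and hold that solvent constant across doses. Include solvent-free wells, because normalizing to vehicle makes even a badly slowed reaction read as 100% activity.
5. Verify cleavage and inhibition on a denaturing gel, since fluorescence can produce false hits.
6. Support the remaining hits with direct binding and dose-dependent substrate displacement, and check whether they merely bind the substrate RNA.

Use a broad dose range, as IC₅₀ values can move severalfold or more in either direction when substrate, buffer and solvent change.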